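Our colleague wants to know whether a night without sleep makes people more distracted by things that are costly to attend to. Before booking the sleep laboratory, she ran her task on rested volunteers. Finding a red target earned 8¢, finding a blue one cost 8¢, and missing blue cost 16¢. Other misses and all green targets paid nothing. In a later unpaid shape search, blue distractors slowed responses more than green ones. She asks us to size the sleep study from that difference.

Most people would put the blue-minus-green difference straight into a power calculation. But finding blue saved 8¢, exactly what finding red earned, so the sleep study could end up measuring reward learning. That explanation is unproven, but this pilot cannot exclude it.

Repeat the pilot with new payoffs. Score every error and timeout as zero. Make correct blue responses lose 10¢ on 80% of trials and win 10¢ otherwise, reverse those odds for red, and leave green unpaid. Provide $10 to start, saying only that money can be won or lost. Skipping blue now pays best, yet people largely keep responding.

Because blue accuracy will probably dip, always present the color with the fewest correct responses, breaking ties randomly. After testing, ask what determined earnings, count any mention of color as awareness, and test its interaction with distractor condition. Deliberate skipping predicts blue capture, especially in aware volunteers.

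Confirm that red captures attention relative to green. Then size the sleep study from the new variability and the smallest change worth detecting, allowing that rested blue capture may be near zero.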